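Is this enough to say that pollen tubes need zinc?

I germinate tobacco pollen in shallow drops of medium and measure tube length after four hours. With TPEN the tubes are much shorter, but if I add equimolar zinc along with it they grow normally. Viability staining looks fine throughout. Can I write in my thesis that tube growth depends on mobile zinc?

Best answer: Not yet, because a copper requirement would look identical. In air, TPEN strips even tightly bound Cu(I) by trapping it as Cu(II). Adding zinc occupies the chelator and stops that too.

Germinate one batch in vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I), at doses your pollen tolerates. PSP-2 is a membrane-permeant, Cu(I)-selective chelator. If it shortens tubes and loading cancels the effect, copper is implicated. If it does nothing despite a measured fall in copper, zinc is more plausible, though manganese and iron remain possible.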